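Growth shifts a burdened culture towards cells that have found a way around the burden. Thus a much-propagated yeast deletion stock can withstand a night in rapamycin while a new knockout of the same gene dies, probably because the stock has gathered suppressor mutations. Knowing how a culture was made does not tell you what has grown from it.

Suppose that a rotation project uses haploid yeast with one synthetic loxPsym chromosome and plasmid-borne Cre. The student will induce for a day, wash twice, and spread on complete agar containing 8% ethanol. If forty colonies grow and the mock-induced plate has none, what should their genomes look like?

An expensive change again precedes outgrowth, so the survivors will lean towards cells that sidestepped it. Recombination replaces the deletion as the burden, and silent or mutated Cre probably offers the way out. Predicting forty rearranged genomes would be too hopeful. Limited experience with this selection suggests roughly ten to sixteen. Why the others grow only after induction is unknown.

A clean mock plate is therefore no proof of rearrangement. Set up the project this way.

1. Start with a strain in which Cre heritably flips a reporter from Ura+ to Leu+.
2. Apply ethanol and leucine selection together. Expect few colonies, with a much larger share rearranged.
3. Measure that share in random isolates by PCR across loxPsym sites, sequencing some negatives for missed changes.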